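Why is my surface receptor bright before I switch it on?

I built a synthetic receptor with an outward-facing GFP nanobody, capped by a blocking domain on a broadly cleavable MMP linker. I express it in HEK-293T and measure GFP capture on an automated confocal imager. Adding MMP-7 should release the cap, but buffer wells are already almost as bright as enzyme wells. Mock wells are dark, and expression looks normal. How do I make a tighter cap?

Your cap may be fine. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can uncap a receptor like yours almost completely. Adding marimastat is tempting, but expect residual activity. Complete masking calls for removing the host enzymes.

1. Build a version with an equally long 3C linker, which these cells do not cut. If it stays dark without enzyme, suspect host cleavage of your original. If it is bright too, improve the cap.
2. Obtain cells lacking all five MMPs, or electroporate Cas9 with three guides per gene, sort single cells and sequence every locus in each candidate. This takes several weeks or more. For a different host, select targets by RT-qPCR of the whole MMP family.
3. Confirm that the clone makes uncapped receptor as well as its parent does, and do your imaging on that clone.
4. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours, and assay at 48 hours.
5. Normalize fluorescence to expression and calculate leak as (undigested − mock)/(uncapped − mock). It should match the 3C version, while MMP-7 should give roughly the uncapped signal.
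6. Tag the cap and run a western blot, probing both tag and receptor. A lower, untagged band before digestion reveals early cutting.

If you cannot wait, titrate marimastat from transfection onward, take the lowest nontoxic dose at which background plateaus, and wash it out just before a short digestion. Plan on partial masking, and don't assume GM6001 will do better.

The evidence is narrow and does not show which deletions are essential. Results differ between labs, so let steps 1, 5 and 6 decide for your receptor. You can skip the editing if your cells spare the linker or the leak is tolerable.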